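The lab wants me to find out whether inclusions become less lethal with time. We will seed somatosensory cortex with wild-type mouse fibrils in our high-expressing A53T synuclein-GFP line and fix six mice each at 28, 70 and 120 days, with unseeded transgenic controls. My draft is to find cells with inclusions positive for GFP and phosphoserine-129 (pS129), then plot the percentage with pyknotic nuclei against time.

A falling curve would tempt me to say that inclusions become harmless, when the hosts themselves change. Neurons hold about half of inclusions before 50 days, and astrocytes about 90% thereafter. An inclusion-bearing neuron typically survives a week, against more than 80 days for non-neuronal cells, probably mostly astrocytes. My sections will miss the neurons already cleared, so I need NeuN, GFAP and Iba1 and separate curves.

The curves could also sit too low if some pyknotic cells carry inclusions without pS129. I'll set thresholds on the unseeded controls, mark bright, compact GFP without viewing pS129, and only then score phosphorylation and nuclei. Each mouse gets one fraction with the pS129 rule and one without.

Should the negatives raise the fraction, take up an amyloid dye in a separate channel and prove not to be engulfed, I'll try GFP morphology as my definition. Unconfirmed objects get their own list. I'll plot both estimates for each cell type and draw no conclusion about lethality from the pooled curve.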